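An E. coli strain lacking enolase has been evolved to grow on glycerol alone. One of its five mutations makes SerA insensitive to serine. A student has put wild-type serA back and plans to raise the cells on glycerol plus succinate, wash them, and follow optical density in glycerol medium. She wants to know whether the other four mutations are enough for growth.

Each curve arises from nongrowing revertants plus a fraction f of suppressor mutants growing at rate μ:

OD(t) = OD(0) × [(1 − f) + f × exp(μt)].

For small f, density doubles at about ln(1/f)/μ, so enrichment beforehand brings misleading growth forward. Glycerol plus succinate can raise f by rewarding better glycerol use, and washing leaves f unchanged.

Therefore, preculture separate colonies without glycerol, in M9 with 40 mM succinate and, as a starting guess, 5 to 10 mm xylose by molar concentration (mM). Evidence comes from one background, so compare escape after both precultures for at least five days.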